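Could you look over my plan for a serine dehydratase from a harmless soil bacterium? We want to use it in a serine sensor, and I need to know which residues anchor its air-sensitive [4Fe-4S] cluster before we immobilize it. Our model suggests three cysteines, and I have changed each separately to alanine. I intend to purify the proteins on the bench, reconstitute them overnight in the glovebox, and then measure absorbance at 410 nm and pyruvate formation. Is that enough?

Your first spectrum comes after reconstitution, which can refill a weakened site. A true ligand variant might then look like wild type and keep over half its activity. Take spectra straight after purification too, with equal air exposure, and estimate occupancy as variant A410/A280 divided by wild-type A410/A280. Reconstitute identically, desalt, and measure again at matched concentrations. Add the three doubles and the triple, check their folding, and look for progressive loss. One substitution does inactivate many enzymes, but you cannot count on that, so make the triple your candidate negative control.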